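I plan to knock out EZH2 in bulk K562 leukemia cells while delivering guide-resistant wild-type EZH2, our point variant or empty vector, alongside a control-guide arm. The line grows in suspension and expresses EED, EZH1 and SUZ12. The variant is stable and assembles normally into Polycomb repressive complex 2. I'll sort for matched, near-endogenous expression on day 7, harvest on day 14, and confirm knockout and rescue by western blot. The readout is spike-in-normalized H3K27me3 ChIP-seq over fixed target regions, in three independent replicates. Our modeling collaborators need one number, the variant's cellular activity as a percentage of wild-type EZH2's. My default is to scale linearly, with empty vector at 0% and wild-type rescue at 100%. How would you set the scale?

Let's see what each end of that scale contains. Wild-type rescue looks right for 100%, since it shares the variant's editing, delivery and sorting, and the control-guide arm shows how complete the rescue is. Spike-ins preserve global differences, and two weeks of K562 divisions should dilute most of the old H3K27me3. Cells that escape knockout add background, though your western will reveal any substantial EZH2 left in the empty-vector arm.

Now, empty vector is meant to remove only EZH2's activity, but it also removes a protein that occupies EED and SUZ12. These cells express EZH1, which can use those partners and maintain some H3K27me3, particularly at strong Polycomb targets. Your variant is stable and assembles normally, so I'd expect it to compete with EZH1 whether or not it can methylate anything. It may also stabilize the core subunits. So the background beneath the variant needn't equal the empty-vector signal.

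Could that move the number much? Suppose, just for illustration, wild type gives 100 units, empty vector 25, and an assembled but inactive EZH2 gives 5. A variant giving 25 would score 0% on your scale, although it restores about 21% of the range above the inactive protein. A weaker one would score negative. We don't know the size of that gap here, and neither matched expression nor replication will reveal it. Your collaborators need a zero that occupies the complex as the variant does.

I'd therefore add a guide-resistant, catalytically dead EZH2 arm, sorted to the same expression, and confirm that it assembles normally. Set that to 0% and wild-type rescue to 100%, keeping empty vector as a comparison outside the scale. Within each replicate, calculate 100 × (variant − dead)/(wild type − dead), then hand over the mean and its uncertainty as the percentage of wild-type H3K27me3 restoration in cells.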